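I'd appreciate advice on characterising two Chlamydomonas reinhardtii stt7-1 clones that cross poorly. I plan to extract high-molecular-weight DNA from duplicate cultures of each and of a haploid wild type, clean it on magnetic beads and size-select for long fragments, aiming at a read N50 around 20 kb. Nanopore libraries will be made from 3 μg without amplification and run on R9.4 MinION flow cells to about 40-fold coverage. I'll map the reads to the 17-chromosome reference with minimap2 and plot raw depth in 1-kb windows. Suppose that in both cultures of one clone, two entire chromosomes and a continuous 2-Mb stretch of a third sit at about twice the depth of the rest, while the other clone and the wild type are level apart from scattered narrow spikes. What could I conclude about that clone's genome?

Read depth in an unamplified library broadly tracks how much of each sequence was in the extracted DNA. At about 40-fold coverage, individual 1-kb windows are noisy, but a doubling sustained over megabases is far beyond sampling variation.

Repeats could distort this picture if reads map to the wrong copy or pile up where the reference has collapsed an array. Such errors are local, however, and plausibly explain the narrow spikes. Reads around 20 kb span most Chlamydomonas repeats and anchor in unique sequence. To explain the result, mismapping would have to double two whole chromosomes and a continuous 2-Mb block while sparing the sister clone and wild type mapped to the same reference. That is not credible. Extraction or size-selection bias is similarly unlikely to follow chromosome boundaries in both cultures of just one clone.

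A real limit is that depth measures relative copy number. Two copies against one look the same as four against two, and a level profile could belong to either a haploid or a balanced diploid. Still, a single extra copy in a diploid would give 1.5-fold depth, so a diploid would need two extra copies of all three regions. A haploid background is the simpler reading, and DNA content by flow cytometry could confirm it.

The clone is therefore aneuploid, most likely a haploid disomic for two chromosomes and carrying a duplication of about 2 Mb from a third. The near-twofold depth in both cultures indicates that most cells carry these gains and that they predate the splitting of the cultures. Depth does not show whether the extra segment is tandem, translocated or separate, although reads spanning its boundaries may. Nor do the gains establish why crossing is poor, particularly as the other clone crosses poorly without them.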